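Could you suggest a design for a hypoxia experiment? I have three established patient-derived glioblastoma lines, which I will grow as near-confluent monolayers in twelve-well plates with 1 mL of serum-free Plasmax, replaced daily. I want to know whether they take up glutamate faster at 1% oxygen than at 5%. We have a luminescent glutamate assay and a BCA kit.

Most people would start by comparing fresh medium with the next morning's. However, your wells hold only about 100 nmol of glutamate, and some lines grown like yours finish their supply in about three hours. Both oxygen groups would then show the same loss whatever their speed, and would probably sit near zero for the other 21 hours.

Because labs get different results, begin by testing each line at both oxygen levels. Use pre-equilibrated medium, sample at 0, 1, 3 and 24 hours, and put identically coated cell-free wells in each incubator. If levels fall evenly and remain ample, the overnight design is fine. If they level off or reach zero later, fill in the missing times.

If glutamate vanishes early, and only with cells, harvest separate wells at 0, 15, 30, 60, 90 and 150 minutes. I base this on practical use, without a head-to-head test against endpoints. Fit the straight opening stretch, well clear of the detection limit, and subtract the cell-free rate of loss. Multiply by volume, divide by BCA protein, and compare oxygen levels using those rates.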